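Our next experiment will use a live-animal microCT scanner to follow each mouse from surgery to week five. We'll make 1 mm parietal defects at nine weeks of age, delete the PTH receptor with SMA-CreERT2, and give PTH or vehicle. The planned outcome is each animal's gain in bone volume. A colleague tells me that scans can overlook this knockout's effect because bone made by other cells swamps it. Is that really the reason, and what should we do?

That explanation is possible, but it has not been established. Pooled microCT can miss this knockout's effect under PTH, and noise or poor detection of thin bone could also account for that. You can derive how much your colleague's mechanism would shrink an effect, and what to measure instead.

Let O, E and D be control new bone on the outer surface, at the leading edge and on the dural surface. Their total is T = O + E + D. If deletion removes fractions a, b and c from them, then:

Overall fractional loss = (aO + bE + cD) ÷ T.

At week five, this is approximately 0.1a + 0.3b + 0.6c. SMA-CreERT2 largely misses the dural cells, so c is near zero. If a and b were both 0.4, the total would fall by only 0.16. Counting old bone would lower the percentage again. Subtracting a baseline scan addresses the old bone, but still leaves the three sites added together.

The quantities you care about are a and b, which cannot be recovered from that sum. Tracing them separately works whatever makes the scans miss the effect.

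1. Specify outer and edge new bone areas as primary before starting.
2. Give knockouts and Cre-negative controls tamoxifen, for example 1 mg intraperitoneally on days −2, 2, 4, 6 and 14. Inspect labeling in injured Ai9 mice dosed identically.
3. After the last scan, collect the skulls with both surfaces undisturbed.
4. Decalcify, take 10 μm sagittal sections through the defect's center, and stain with hematoxylin and eosin.
5. Recognize new bone by its cement line, staining and collagen alignment. Trace O above the old outer cortex, E beyond the cut and D beneath the old inner cortex, including growth outside the hole.
6. Fit genotype, treatment and their interaction for each site.

Use the interactions at the outer surface and leading edge to decide whether deletion weakens the response to PTH.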